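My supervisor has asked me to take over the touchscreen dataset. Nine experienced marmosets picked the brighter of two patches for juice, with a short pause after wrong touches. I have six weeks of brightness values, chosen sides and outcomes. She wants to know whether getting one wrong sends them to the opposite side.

I need to separate engagement states first. Bouts of blindly tapping one side would flood the errors, and pooling could turn switching into repetition. I'll fit a hidden Markov model with logistic brightness and bias weights per state, then regress choice on brightness and past rewarded and failed choices within states, preserving the original lags. Confidently stimulus-driven trials give my headline estimate. Positive error weights that hardly decay, or repetition growing over successive errors, will flag contamination. Switching isn't assured, so I'll test it against identically processed simulations with states but no history effects.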